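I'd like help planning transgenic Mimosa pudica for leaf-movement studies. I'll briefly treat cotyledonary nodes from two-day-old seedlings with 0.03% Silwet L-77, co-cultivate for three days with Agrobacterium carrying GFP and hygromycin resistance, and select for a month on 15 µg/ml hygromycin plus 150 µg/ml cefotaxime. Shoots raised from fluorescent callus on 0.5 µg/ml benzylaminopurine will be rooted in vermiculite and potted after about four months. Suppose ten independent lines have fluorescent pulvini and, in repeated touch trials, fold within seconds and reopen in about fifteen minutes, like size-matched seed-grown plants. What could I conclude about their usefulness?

Cotyledonary node transformation was developed largely in crop legumes such as soybean. It relies on nodal cells that accept T-DNA and regenerate into normal shoots. Rooted, fluorescent Mimosa lines indicate that this species has those properties, but movement studies require something more: a regenerated pulvinus must still sense touch, lose turgor rapidly and restore it.

Infection, antibiotics, insertion or prolonged culture could in principle damage that machinery. However, the tested leaves form long after the Silwet treatment and initial selection, so any damage would have to persist through months of new growth. The touch trials address this directly. Folding within seconds tests excitation and water loss, and reopening in fifteen minutes tests ion pumping and recovery. Both match seed-grown plants across ten independent lines, so any remaining impairment is too small to undermine their use for this response.

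Shoots from nodes can also be chimeric, so untransformed cells might supply the normal movement. That would require largely untransformed motor tissue in line after line, which is unlikely after selection through fluorescent callus and with fluorescence in the pulvini themselves. Viewing seed-grown pulvini at the same settings will readily distinguish GFP from native fluorescence. Chimerism matters more for seed transmission, which needs checking in progeny if permanent stocks are wanted.

The supported conclusion is that the procedure yields transgenic Mimosa that express an introduced gene in the motor organ while retaining normal touch-induced folding and recovery. The lines are suitable for leaf-movement work and as GFP controls, and the method is a sound basis for introducing calcium or cytoskeletal reporters and gene-silencing constructs. Each new construct will need the same comparison with controls, and night-time closure or wound-signal propagation would need their own measurements if they become the subject of study.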